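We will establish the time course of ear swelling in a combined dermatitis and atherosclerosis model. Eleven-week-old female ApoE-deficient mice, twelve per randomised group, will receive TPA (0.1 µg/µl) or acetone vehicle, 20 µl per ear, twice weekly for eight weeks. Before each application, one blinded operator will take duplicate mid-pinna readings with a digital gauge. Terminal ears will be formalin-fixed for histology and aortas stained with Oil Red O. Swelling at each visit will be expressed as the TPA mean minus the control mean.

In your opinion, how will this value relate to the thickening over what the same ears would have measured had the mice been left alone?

Let's draw three ears: one given TPA in acetone, one given acetone, and one left alone. We measure the first minus the second and want the first minus the third, so the gap is whatever the solvent and handling do to a control ear.

Acetone does more than carry TPA. It cools the skin and extracts some surface lipid, so could sixteen applications thicken the controls and make us subtract too much? Substantial barrier damage generally takes rubbing or prolonged contact, whereas our 20 µl evaporates quickly and leaves three or four days for recovery. As rough estimates, we might get 0 to 10 µm of thickening on an ear of about 200 µm, against 100 µm or more from repeated 2 µg doses of TPA. Acetone would need to add several tens of micrometres to change our reading, which is unlikely on this schedule.

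Next come the gauge and restraint. The jaws can squeeze fluid from a swollen ear, slightly lowering the duplicate reading, but two brief, light contacts should leave no lasting injury. Both groups get the same handling, and we measure before dosing, when the ears are dry. Growth and any skin changes from ApoE deficiency alone would also occur in untouched mice, so they belong in the baseline. Formalin and Oil Red O arrive after the last reading.

Finally, TPA could reach control ears through grooming if the groups share cages. That would require an appreciable fraction of a dose to transfer after drying and absorption, so we expect little effect, and caging by treatment and wiping the gauge remove the opportunity.

We should therefore expect TPA minus control to closely match the thickening over untouched ears, with any underestimate probably only a few micrometres. Because we read three or four days after the preceding dose, the curve describes persistent thickening between applications, and the acute peaks will fall between visits.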